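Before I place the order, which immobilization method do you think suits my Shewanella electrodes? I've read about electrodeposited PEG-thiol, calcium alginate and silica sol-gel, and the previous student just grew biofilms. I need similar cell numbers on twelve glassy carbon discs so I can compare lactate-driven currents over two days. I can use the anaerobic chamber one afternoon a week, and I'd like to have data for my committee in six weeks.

I'd order alginate and drop-cast it. Pipetting from one suspension gives you matched cell numbers with little development. Electrodeposited PEG-thiol is better for patterned electrodes but could take your six weeks to optimize, while silica can crack and stress cells. Biofilms are better for studying direct electron transfer, but their biomass varies.

Start with washed cells at an OD600 of about 5 in 1% alginate. Spread 5 µL on each polished 3 mm disc and set it in 100 mM calcium chloride for ten minutes. Alginate grips glassy carbon poorly, so secure it with dialysis membrane and an O-ring. Use HEPES-buffered medium with about 3 mM calcium and minimal phosphate, which otherwise weakens the gel.

Try 20 mM lactate at +0.2 V versus Ag/AgCl. Most cells won't touch the electrode, so add about 5 µM riboflavin throughout if mediated current suits your question. Include cell-free and lactate-free controls, and compare protein per disc at the end.

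Shewanella tolerates air, so you can cast on the bench and run in sealed, nitrogen-sparged vessels, saving the chamber for assembly. Test three discs for the full 48 hours in week one. If the gels soften, switch to 1% low-melting agarose under the same membrane. That still leaves time for three independent runs.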